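How much can a good reference tell you about a different sample? In avian reovirus sequencing, a strain adapted to cell culture yields plentiful viral reads after simple cleanup. Field isolates given identical treatment yield few, possibly because they contain less virus, so the reference inflates expectations.

In bacteriology, the error can run the other way. Judged by the cloudiness of broth, transparent agar near a swimming *Bradyrhizobium* colony should be sparsely inhabited, yet it teems, possibly because agar masks cells. Either way, the forecast leans toward the case that supplied it.

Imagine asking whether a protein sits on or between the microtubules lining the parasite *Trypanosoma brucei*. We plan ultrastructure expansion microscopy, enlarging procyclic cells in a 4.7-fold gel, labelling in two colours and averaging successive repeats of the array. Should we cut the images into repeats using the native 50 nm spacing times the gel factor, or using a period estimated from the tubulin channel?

The first choice lets a reference material speak for the specimen, and so hides any difference between them. Like the adapted virus or the broth, the gel supplies the forecast. Its 235 nm slices would be too short, drifting out of register until a neatly positioned protein looked evenly spread.

The array actually repeats at around 300 nm, an apparent sixfold expansion, while cell length and the flagellum's round core suggest about 4.7-fold. Different structures probably swell differently because of their composition. Use the tubulin channel, then. Search about ten flat patches for periods between 190 and 470 nm by Fourier analysis, confirm that the strongest band matches the visible stripes, and average each patch at its own measured period.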